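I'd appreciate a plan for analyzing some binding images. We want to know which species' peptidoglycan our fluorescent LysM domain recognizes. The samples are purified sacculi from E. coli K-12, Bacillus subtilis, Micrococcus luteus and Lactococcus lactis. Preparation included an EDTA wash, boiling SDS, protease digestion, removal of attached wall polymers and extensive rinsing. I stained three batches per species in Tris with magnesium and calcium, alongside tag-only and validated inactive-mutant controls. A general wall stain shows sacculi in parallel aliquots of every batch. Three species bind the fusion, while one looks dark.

You can analyze these as an ordinary binding comparison and accept the dark preparation as a negative if it matches its controls.

An EDTA step is a concern when treated cells are used to judge recognition of a natural bacterial surface. It can remove lipopolysaccharide or S-layer components, so every species then needs an untreated counterpart. Your samples are purified sacculi, and peptidoglycan itself is the subject. The outer layers were removed on purpose, the material of interest remains, and the chelator was rinsed away before binding.

Work through the images in this order.

1. Use the general wall stain to check that every batch contains plenty of recognizable sacculi. Pay particular attention to the dark species, so that an empty field is never scored as a failure to bind.
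2. Verify that the fusion and its controls were used at equal molar concentrations and photographed with the same settings.
3. Select separate sacculi independently of probe brightness, using a transmitted-light image if contrast permits or a counterstain if it does not. Avoid clumps, which can trap protein.
4. Measure the average intensity of each sacculus and subtract that of a nearby empty area. Take the median for each batch and protein.
5. Subtract the tag-only median from the fusion median within each batch. Check that the inactive mutant stays near the tag-only level.
6. Plot the three batch values for each species. Report binding where the fusion is consistently above both controls, and no detectable binding where it is indistinguishable from them.

Be cautious about ranking the positives by brightness, since a thick wall offers more material per sacculus and can look brighter without binding more tightly. Describe the outcome as recognition of purified peptidoglycan from these four strains at the probe concentration you used.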